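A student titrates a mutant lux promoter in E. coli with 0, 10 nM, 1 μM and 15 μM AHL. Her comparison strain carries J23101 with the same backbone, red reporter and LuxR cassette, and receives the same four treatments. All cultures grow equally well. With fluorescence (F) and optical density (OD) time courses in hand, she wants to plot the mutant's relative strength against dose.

**Which culture should supply her denominator?**

She should use zero-AHL J23101 throughout. After subtracting backgrounds, she averages S = (dF/dt)/OD over exponential growth and plots S(mutant at each dose)/S(J23101 without AHL).

**Why not pair the cultures by dose?**

LuxR with AHL can repress J23101 despite normal growth. Pairing would inflate her values, especially at high doses, and distort the curve.

**What are the dosed J23101 cultures good for?**

They are purely diagnostic. Because evidence for the repression is sparse, she should estimate her own fractional loss as 1 − S(with AHL)/S(without AHL).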